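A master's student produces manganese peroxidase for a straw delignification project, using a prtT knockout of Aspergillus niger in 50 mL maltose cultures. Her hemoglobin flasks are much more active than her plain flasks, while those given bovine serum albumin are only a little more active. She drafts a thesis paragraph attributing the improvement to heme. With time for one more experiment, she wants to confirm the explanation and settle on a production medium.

Question 1. Do her observations show that heme limits production?

They do not. Her reasoning assumes that albumin does everything hemoglobin does except deliver heme, but proteins differ greatly as supplements. Expect albumin to give a few-fold gain at most. Soy protein and skim milk, which are also heme-free, can match hemoglobin's gain of tenfold or more, even in a prtT knockout, while hemin may give none. Her choice of control could therefore have produced her conclusion.

Question 2. How should she run the remaining experiment?

She should first autoclave soy protein and skim milk as 50 g/L stocks for 15 minutes, filter the hemoglobin and prepare hemin fresh. Next, she should set up several doses centred on 5 g/L soy and 7.5 g/L milk, with hemoglobin at corresponding protein levels. She also needs flasks with no supplement, hemin alone and hemin on top of protein. Every flask gets 5 g/L casamino acids, making amino acid nutrition a less likely explanation. She should incubate near 25 °C and 200 rpm at an initial pH of 4.5. Finally, she should sample on days one through four, because plain cultures may fade while the others are still improving.

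Question 3. How should she interpret and act on the outcome?

Using blank-corrected values from the same day and protein dose, she calculates (test protein − plain)/(hemoglobin − plain). A result of roughly one or greater means the fungus makes enough heme for that titre. She can then adopt soy or milk, provided an undefined medium and harder purification are acceptable, and turn to proteolysis and secretion. Heme supply deserves priority only if hemin adds activity.

Laboratories have had mixed outcomes, so her own flasks must decide. The idea that protein diverts leftover proteases also remains unproven. She can probe it by following enzyme survival in cell-free spent medium with and without protein or protease inhibitors.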